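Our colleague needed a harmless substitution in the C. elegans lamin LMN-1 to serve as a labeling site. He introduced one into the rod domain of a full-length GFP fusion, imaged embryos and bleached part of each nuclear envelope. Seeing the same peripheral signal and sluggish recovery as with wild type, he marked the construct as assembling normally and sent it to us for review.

The label is premature. LMN-1 is farnesylated, and membrane attachment could account for both observations even if the substitution damages assembly. He should add nonfarnesylatable copies of wild type and mutant, replacing the CaaX cysteine with serine, and measure all four at matched stage and expression. The unanchored mutant must be judged against unanchored wild type, since both will lose some rim targeting. Extra mobility or cytoplasmic signal would argue against using this site. Masking in worms is only an extrapolation from sparse fly evidence, and this comparison would check it.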